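A quick look at an averaged questionnaire suggests that people accept a left rubber hand about as readily as a right one when it is brushed beside their own right hand. In fact, their sense of owning it drops, while their sense of being touched on both hands stays high. Merging a responsive item with an unresponsive one mutes the response.

Users of our imaging facility meet a similar choice.

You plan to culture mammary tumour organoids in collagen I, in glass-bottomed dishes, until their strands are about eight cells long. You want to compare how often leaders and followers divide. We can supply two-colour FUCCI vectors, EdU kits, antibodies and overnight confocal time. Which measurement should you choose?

Ask what each readout lumps together. FUCCI green is the averaged questionnaire, with S and G2 as its items. These can even run in opposite directions, so a real difference between positions may vanish.

Choosing S alone won't rescue you. Cells in strands can synthesise DNA as followers and advance during G2, so leaders can have the lowest EdU labelling and yet the most divisions. This hasn't held in every lab, so check your organoids as follows.

Score each rank for EdU, for phospho-histone H3 (mitosis), and for cytoplasmic cyclin B1 without phospho-histone H3 (G2). Plot them separately, and add G2/S, which should be flat if cells hold their places and phase lengths are uniform. A climb toward the tip points to drift. Predict division from the raw mitotic fractions, and book an overnight session to count divisions per cell-hour, since slow mitosis also raises those fractions.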